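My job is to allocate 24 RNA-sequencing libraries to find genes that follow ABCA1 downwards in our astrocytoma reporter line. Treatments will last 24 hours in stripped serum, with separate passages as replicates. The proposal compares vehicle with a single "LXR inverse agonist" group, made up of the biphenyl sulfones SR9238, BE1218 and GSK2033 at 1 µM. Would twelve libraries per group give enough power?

Before counting replicates, I need to know that they replicate the same thing. These twelve are united only by a published description and a scaffold. Such kinship doesn't guarantee direction: slightly different ligands probably lead one receptor to work with different partner proteins, so that one raises a target which another lowers. More samples can't repair a group containing both.

BE1218 is my concern. It partially activates the ABCA1 reporter in astrocytoma cells, although SR9238 and GSK2033 suppress it. If the endogenous gene agrees, a third of my treated libraries will pull against the rest. The mean decrease will shrink, the variance will swell, and I'll miss the very genes I want. That assignment has limited support and contradicts earlier reports, and it tells me nothing certain about other promoters.

So the groups must come from signed responses in our cells. I'll first run curves up to 1 µM with vehicle and T0901317, calculating 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and check endogenous ABCA1 by qPCR along with viability. SRC1 recruitment to LXRβ can back up any positive result. Only ligands that are negative at the sequencing dose will count as ABCA1 suppressors. For now I'll pencil in six libraries each for vehicle and the three compounds, keeping BE1218 separate as a provisional intermediate inducer, and calculate power once the pilot has fixed the groups.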